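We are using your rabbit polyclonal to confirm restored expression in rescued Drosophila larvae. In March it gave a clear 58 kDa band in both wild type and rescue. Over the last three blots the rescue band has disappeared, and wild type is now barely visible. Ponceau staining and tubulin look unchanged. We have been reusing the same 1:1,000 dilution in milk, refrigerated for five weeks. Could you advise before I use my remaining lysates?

The reused antibody dilution is the most likely cause. Each blot depletes it, and milk can spoil over five weeks in the fridge. Fading in both genotypes with unchanged Ponceau and tubulin fits this well, and the rescue band would disappear first if it was somewhat weaker to begin with.

Please discard that solution and prepare a fresh 1:1,000 dilution from the stock in newly made blocking buffer. Before using any rescue lysate, test it on wild type alone, overnight at 4°C, with your March loading and exposure settings. You could also reprobe a recent membrane, which costs no sample. If the 58 kDa band returns, go ahead.

If it stays weak, try fresh anti-rabbit secondary and detection substrate. Your tubulin signal does not vouch for that secondary if the tubulin antibody is from mouse, and such an abundant protein can mask failing substrate. On the same blot, run freshly prepared wild-type lysate, made cold with protease inhibitors, beside the old one. A band only in the fresh lane means your target has degraded in storage, and you will need new lysates, kept in single-use aliquots at -80°C.

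If fresh lysate and reagents both fail, the antibody stock may have lost activity, so send us the lot number, storage history and blot images. If wild type recovers but the rescue stays blank, check the flies for the transgene and any driver.

For future blots, make dilutions in milk on the day you need them.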